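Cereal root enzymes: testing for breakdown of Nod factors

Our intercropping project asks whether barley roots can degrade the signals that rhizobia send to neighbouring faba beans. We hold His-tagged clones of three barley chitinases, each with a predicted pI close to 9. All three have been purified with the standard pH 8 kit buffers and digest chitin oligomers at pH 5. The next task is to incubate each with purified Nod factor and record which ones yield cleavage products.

Make new preparations for this task. Kit purification followed by a pH 5 assay can miss Nod factor cleavage even when chitin digestion looks healthy. Steps 1, 3 and 5 are the essential changes, and they should be adopted together because their separate contributions are unknown.

1. Break the cells cold at pH 7.5 in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole. This keeps the proteins away from their pI, where they may be unstable.
2. Wash the loaded nickel resin with that buffer at 20 mM imidazole, then elute with 1.5 resin volumes at 600 mM. Reset the elution buffer to pH 7.5 beforehand, since imidazole raises it.
3. Add one volume of glycerol immediately, followed by enough 500 mM sodium acetate, pH 4.0, to give pH 7.0. The aim is to protect the protein. Titrate a blank first, expecting roughly 0.47 volumes.
4. Quantify against BSA bands on a gel and proceed while the enzyme is fresh. A large dilution into the assay makes dialysis unnecessary.
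5. Use 25 mM potassium phosphate, pH 7.0, because acidic buffer may conceal activity. Each 100 µL reaction contains 60 µM Nod factor, 0.25 µg/mL enzyme, 10 µg/mL BSA and 0.5% DMSO. Allow 12 hours at 37 °C, with a matching empty-vector preparation to reveal host activity.
6. Stop with one volume of n-butanol, which collects the acylated compounds. Dry the upper phase and dissolve it in minimal DMSO.
7. Resolve on C18 with 35% acetonitrile containing 40 mM ammonium acetate. Verify products by mass, since retention alone does not identify them.
8. Follow up any negative with a pH 5, 6 and 7 series on one fresh batch, a higher dose with imidazole controls, and other Nod factors. These conditions come from a single chitinase, and the barley enzymes may prefer others.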